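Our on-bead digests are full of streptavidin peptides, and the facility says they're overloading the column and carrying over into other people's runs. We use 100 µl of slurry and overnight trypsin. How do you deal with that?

I'd cut the beads first, then switch to chemically protected beads if that isn't enough. For typical magnetic beads, 100 µl is often more than you need, and streptavidin contamination scales with the amount.

Titrate 10, 25, 50 and 100 µl against your usual lysate input, blot the flow-throughs with streptavidin-HRP, and take the smallest volume that depletes the signal. If you seem to need the full amount, free biotin may be competing, so wash the cells more thoroughly or desalt the lysate.

After that, these are the options in the order I'd try them:

- Shorten the time on the beads. Use about 0.4 µg of trypsin in 80 µl of 2 M urea, 50 mM Tris pH 8 and 1 mM DTT for an hour at 25 °C. Transfer the supernatant, pool it with two rinses, then reduce, alkylate and finish overnight with fresh trypsin. Avoid heating the beads, since unfolded streptavidin digests much more readily.
- Protect the streptavidin. Acetylate its lysines with sulfo-NHS-acetate in amine-free buffer, then quench and wash before adding lysate. Digest on the beads with Lys-C and add trypsin only after removing them, because the arginines remain cleavable. Commercial protease-resistant beads also work. Recheck binding capacity either way.
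- Elute the proteins instead. Heat at 95 °C for 10 minutes in 2% SDS with 2 mM biotin, then clean up by SP3 or S-Trap. This is my fallback because recovery can be incomplete and some streptavidin still comes off. Running a short gel lets you exclude the monomer near 13 kDa.

Put every digest back on the magnet and transfer it again, since stray beads will keep shedding peptides overnight.

Before committing real samples, send the facility one pilot made with fewer beads and the short digest. Ask them to inject a small fraction at the end of their queue, follow it with a blank, and compare streptavidin intensity and protein identifications with your last run.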